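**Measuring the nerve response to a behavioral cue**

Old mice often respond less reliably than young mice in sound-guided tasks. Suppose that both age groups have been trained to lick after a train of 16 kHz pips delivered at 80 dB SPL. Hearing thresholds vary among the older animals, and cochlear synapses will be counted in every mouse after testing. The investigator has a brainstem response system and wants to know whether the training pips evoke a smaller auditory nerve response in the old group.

The stimulus should follow from the quantity being sought. When wave 1 serves as a substitute for synapse counts in aged mice, 80 dB SPL is a weaker choice than 60 dB SPL, which predicts widespread loss more accurately. Here the quantity is the response to one particular sound, and the microscope will supply the counts. Recording at the cue's own level of 80 dB SPL is therefore correct.

Calibrate the speaker at the position of the ear, and reproduce the frequency, duration, and rise time of the training pips. Hold body temperature, anesthesia, and electrode placement constant between groups. Average until repeated traces agree, have a scorer unaware of age measure the first peak against the next trough, and report the group difference with a confidence interval.

A loud pip excites a wide stretch of the cochlea, but it does so during the task too, so that spread belongs in the measurement. A reduced wave indicates less synchronized nerve activity to the cue. It does not by itself separate synaptic causes from hair cell causes.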